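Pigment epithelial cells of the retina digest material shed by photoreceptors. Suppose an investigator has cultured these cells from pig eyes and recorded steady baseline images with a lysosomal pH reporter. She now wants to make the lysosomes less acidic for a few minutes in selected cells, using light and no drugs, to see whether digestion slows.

A suitable starting tool is the chloride pump NpHR3.0, targeted to lysosomes. Illuminate at 594 nm and follow lysosomal pHluorin under dim 488 nm light; brightening over a few minutes indicates rising pH. The proton-conducting channel ChR2 seems more direct, but permeability does not predict the net effect beside a working V-ATPase. ChR2 acidifies the lumen, and alkalinises it only when that enzyme is blocked. These directions are known from just one human cell line, so confirm the pHluorin rise in the pig cells before interpreting digestion.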